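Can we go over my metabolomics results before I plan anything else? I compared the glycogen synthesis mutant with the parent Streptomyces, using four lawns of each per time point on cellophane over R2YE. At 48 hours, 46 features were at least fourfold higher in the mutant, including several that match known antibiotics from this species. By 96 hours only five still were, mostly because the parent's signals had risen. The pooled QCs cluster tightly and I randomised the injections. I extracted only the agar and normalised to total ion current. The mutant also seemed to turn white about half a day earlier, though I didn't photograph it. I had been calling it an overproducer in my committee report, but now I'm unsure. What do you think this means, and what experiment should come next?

Your mutant most likely produces earlier, and these data don't yet show that it makes more overall. The parent largely catches up by 96 hours, and earlier whitening would fit faster development. For the report, I'd write "earlier accumulation of several putatively identified antibiotics, with most differences diminishing by 96 hours."

The QCs and randomisation make instrument drift unlikely, but two uncertainties remain. The mutant may simply have more biomass at 48 hours, which total ion current doesn't correct for, and that normalisation can itself distort ratios when a few large peaks change. Extracting only agar also misses anything retained in the mycelium.

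Before growing anything, reanalyse using blank-subtracted peak areas per amount of agar. Group adducts and isotopes, since 46 features may represent far fewer compounds, and check the antibiotic matches by MS/MS or standards. Look particularly at the five persistent features, your best candidates for true overproduction.

Next, run a time course on the same medium with equal viable spore inocula. Harvest four lawns per strain every 12 hours from 24 to 72 hours, then at 96, 120 and 144 hours. Photograph each plate, freeze-dry and weigh the mycelium, and extract it and the agar separately with an internal standard. Report amounts both per plate and per milligram dry weight. Include a complemented mutant at least at 48 and 96 hours to tie the effect to your gene. If instrument time is tight, freeze everything and run alternate time points first.

Dense lawns can themselves switch the parent on, probably through starvation, which could help it catch up. This may not hold for your strain, so check whether the gap persists at 96 and 144 hours on extra plates of both strains at about 10³ spores each.

Curves that shift earlier but reach the same plateau mean precocious production. If that shift disappears when plotted against biomass, faster growth or germination is the likely explanation. A higher plateau for agar and mycelium combined, also holding per milligram, justifies "overproducer" for that compound, while equal totals with more in the agar point to altered release.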